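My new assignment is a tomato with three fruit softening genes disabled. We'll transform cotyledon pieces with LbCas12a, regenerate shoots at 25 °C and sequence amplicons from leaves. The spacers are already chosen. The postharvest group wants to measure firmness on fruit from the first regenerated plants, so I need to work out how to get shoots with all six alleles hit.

I'm tempted to order a short array and let Cas12a cut it up. In rice, though, that can edit poorly even with its own strong promoter and ribozymes at both ends. What gets close to complete knockout there is a dedicated Pol II guide cassette combined with ribozymes flanking every crRNA. Either feature alone falls short.

So my lead construct will have three hammerhead-crRNA-HDV units, assembled by Golden Gate, behind a Pol II promoter that is strong in tomato. The nuclease gets a separate one.

I can't assume the advantage transfers. Reports from different labs disagree, and the ranking comes from rice callus at 32 °C, well above our temperature. I'll therefore put the same spacers in a compact array and regenerate at least 30 independent lines of each. A handful could flatter either design.

I'll classify every locus as wild type, monoallelic, biallelic or chimeric, then choose the construct with the larger fully biallelic fraction, f. Later batches need ln(0.05)/ln(1-f) lines for 95% odds of a triple knockout, or 14 if f is 0.2.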